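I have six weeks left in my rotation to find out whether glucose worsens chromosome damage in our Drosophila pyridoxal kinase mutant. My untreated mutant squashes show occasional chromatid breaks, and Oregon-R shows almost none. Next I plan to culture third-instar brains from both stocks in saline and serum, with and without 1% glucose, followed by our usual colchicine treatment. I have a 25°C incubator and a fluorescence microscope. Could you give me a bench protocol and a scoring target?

The most important change is to include tyrosine throughout the culture. After exposure to 1% glucose, around 40% of mutant mitotic cells hold on to their spindles through standard colchicine treatment. Wild type and mutants without glucose arrest normally, so your usual protocol would give uneven arrest and could leave you short of mutant metaphases. Tyrosine cuts this resistance roughly in half.

1. Make 0.7% NaCl containing 10% fetal bovine serum and 1.7 mM tyrosine (0.31 mg/mL). Dissolve the tyrosine directly in warm saline, and cool it before the serum goes in.
2. Use this medium for both stocks, each with and without 1% glucose.
3. Set up a fifth group of mutants with glucose but no tyrosine. Include spare brains in every group for staining.
4. Incubate each group in 2 mL at 25°C for four hours.
5. At 2.5 hours, add colchicine to 10 µM in the same dish. Stronger or longer treatment is untested.
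6. After the remaining 90 minutes, carry out your hypotonic treatment, fixation and squashing.
7. Aim for 800 metaphases from at least eight brains per group. Calculate 100 × aberrations / metaphases for each brain. If shattered chromosomes defeat counting, report the percentage of cells with aberrations for every group.
8. Note any anaphases, since they mark failed arrest. Immunostain the spare brains for tubulin and divide the mitotic cells with spindles by all mitotic cells. Some spindles will persist.

The fifth group lets you check that tyrosine improves arrest in your stock and leaves breakage alone. Both checks matter, because the benefit is known for just one allele and the evidence for unchanged breakage is slight.

Do not substitute pyridoxal phosphate. At 1 mM it helps arrest about as much, but it also suppresses breakage and would mask the glucose effect. Use it only in a separate rescue control.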